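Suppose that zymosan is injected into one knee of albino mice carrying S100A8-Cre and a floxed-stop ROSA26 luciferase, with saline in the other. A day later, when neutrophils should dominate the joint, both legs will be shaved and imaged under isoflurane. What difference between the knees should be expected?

The target lies beneath tissue that carries the same reporter gene. A camera sums light from both, so if the covering tissue also switches the gene on, even plentiful target cells may add little.

Here the covering is bare skin, which glows in this line without inflammation. The knees could therefore look alike, and real arthritis be missed.

For joints this is only a suspicion. In primed mycobacterial uveitis, however, S100A8-Cre gives no reliable difference between living eyes despite a mostly neutrophilic infiltrate, possibly through such masking, and the broader LysM-Cre is the driver to use. Judge drivers for the knee by live contrast too. Pilot both, dividing the difference between knees by flux from a fixed patch of fur at each session. If contrast is absent, image the joints without skin, where a new difference would suggest masking. Keep a line only if its live score exceeds baseline and saline-only controls and follows flow cytometry.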